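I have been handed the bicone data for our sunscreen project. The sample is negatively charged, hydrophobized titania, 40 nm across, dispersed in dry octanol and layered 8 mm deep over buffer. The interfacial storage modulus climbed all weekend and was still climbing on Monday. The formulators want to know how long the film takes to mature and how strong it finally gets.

First I need to know whether there is a film. The interface is probably negative and may repel this titania. Meanwhile, octanol absorbs water, which can make particles aggregate and sink, and the bicone would register that sediment as stiffness. My instinct is to presaturate the oil, but that supplies the water sooner and may worsen things.

So I will stand dispersions in dry, partly wet and saturated octanol, and in dry octanol over buffer, for a whole weekend, matching the cell's material and depth. I will follow haze and the mass concentration lost from the supernatant, Δc. The deposit in monolayers is roughly ΔcH/(0.6ρd), for oil depth H, particle density ρ and diameter d. If water promotes settling, I will use dried oil and interpret only the hours before appreciable deposition.

Separately, I need pendant drop tensions against particle-free blanks at several pH values. A decrease supports adsorption once impurities are excluded. Unchanged tension, haze and no plateau would mean probable sedimentation, though sparse adsorption remains possible. The evidence for this mechanism is indirect and comes from silica, so my vials must set titania's time limit.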